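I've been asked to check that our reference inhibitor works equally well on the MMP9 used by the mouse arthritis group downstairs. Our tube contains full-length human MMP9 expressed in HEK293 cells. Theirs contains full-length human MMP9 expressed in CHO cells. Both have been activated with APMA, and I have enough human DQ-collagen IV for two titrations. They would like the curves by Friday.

Will both tubes give a signal on this collagen? I would worry with mouse MMP9, which reportedly leaves human collagen IV at blank level at 1 nM despite being active. Both of these enzymes are human, however, so our usual assay fits.

I'll run 1 nM enzyme with 25 µg/ml substrate for three hours at 37°C and confirm that the uninhibited wells clearly exceed the blank. Then I'll calculate 100 × [1 − (inhibited − blank) / (uninhibited − blank)] at each dose and compare the curves.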